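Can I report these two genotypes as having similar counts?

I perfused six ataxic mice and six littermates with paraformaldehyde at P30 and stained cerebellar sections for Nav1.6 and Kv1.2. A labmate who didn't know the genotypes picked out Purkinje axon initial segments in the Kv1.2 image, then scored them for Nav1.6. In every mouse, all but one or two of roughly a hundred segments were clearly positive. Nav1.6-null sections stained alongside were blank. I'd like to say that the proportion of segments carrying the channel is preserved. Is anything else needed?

Yes, you can report that, and your existing slides are enough.

The time to worry about this preparation is when segments look negative. Paraformaldehyde or a weak antibody can conceal Nav1.6, and may do so unevenly between groups, creating a false deficit. That would call for fresh staining with glyoxal and a better antibody. But nearly every segment is positive in every one of your mice, which leaves essentially no hidden positives to recover. Your segments were also chosen independently of Nav1.6, and the blank null tissue supports the specificity of the signal.

Go ahead with the usual summary. Work out 100 × positive segments / identified segments for each mouse, show the six values per genotype, and give the difference with its confidence interval, treating the mouse as the unit.

Keep the wording to what you counted, such as "Nav1.6 was detectable at nearly all Purkinje initial segments in both genotypes." A yes-or-no score doesn't establish equal amounts of channel, and you would need recordings to say that sodium current is normal.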